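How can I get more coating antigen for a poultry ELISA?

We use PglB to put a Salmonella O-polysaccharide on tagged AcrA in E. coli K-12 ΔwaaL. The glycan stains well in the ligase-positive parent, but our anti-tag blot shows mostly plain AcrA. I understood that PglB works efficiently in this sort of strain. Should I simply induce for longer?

Measure your own conversion first, since efficiency elsewhere does not predict it. On an unsaturated blot, divide background-corrected ladder signal by ladder plus plain AcrA. If that is low, try deleting wbbH through wbbL before adjusting induction. K-12 makes no O-antigen, but these residual genes can hinder foreign glycosylation even with waaL gone. Keep wecA and any enzyme your pathway borrows. The benefit is known for PglL with Klebsiella galactan and is unproven for your combination, so compare both hosts under identical conditions, including purified conjugate sugar per litre.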